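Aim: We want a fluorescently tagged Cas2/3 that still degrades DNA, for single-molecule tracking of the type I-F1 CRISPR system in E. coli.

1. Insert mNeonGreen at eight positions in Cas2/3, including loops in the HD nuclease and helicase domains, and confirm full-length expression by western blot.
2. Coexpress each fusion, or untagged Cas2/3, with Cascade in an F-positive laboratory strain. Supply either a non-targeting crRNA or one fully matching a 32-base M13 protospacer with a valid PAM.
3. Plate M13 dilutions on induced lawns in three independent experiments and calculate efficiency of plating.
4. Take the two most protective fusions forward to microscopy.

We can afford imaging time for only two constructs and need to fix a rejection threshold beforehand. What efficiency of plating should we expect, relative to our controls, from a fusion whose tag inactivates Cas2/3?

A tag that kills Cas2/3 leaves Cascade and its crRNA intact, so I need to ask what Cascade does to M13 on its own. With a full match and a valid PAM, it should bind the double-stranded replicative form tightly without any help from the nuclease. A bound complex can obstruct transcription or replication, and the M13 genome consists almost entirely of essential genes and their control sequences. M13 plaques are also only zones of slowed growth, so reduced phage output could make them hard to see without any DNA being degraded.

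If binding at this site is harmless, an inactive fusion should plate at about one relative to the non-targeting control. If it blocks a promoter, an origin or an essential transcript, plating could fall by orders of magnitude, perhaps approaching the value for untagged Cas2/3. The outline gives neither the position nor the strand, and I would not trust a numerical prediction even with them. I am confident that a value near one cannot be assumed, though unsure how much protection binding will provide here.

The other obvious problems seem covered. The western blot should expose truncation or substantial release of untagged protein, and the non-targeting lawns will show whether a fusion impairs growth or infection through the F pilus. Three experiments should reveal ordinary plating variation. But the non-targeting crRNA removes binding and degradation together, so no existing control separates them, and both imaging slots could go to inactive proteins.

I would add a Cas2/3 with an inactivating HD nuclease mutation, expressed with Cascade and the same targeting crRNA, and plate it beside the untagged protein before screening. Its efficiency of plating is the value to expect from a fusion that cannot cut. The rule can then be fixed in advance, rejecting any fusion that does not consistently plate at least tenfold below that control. What if untagged Cas2/3 plates no lower than the dead control? Then plaques are reporting binding, and no threshold can rescue them. Every part of the phage circle has to be copied, so I could not count on any target position being free of that risk. I would need a target that is harder to suppress by occupancy, and a multicopy plasmid with the protospacer away from its origin and marker is a reasonable choice.

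With only two imaging slots, I would base the final selection on that assay. I would transform each induced strain with target and non-target plasmids in three independent experiments, and divide non-target by target colonies per microgram. Binding could hinder plasmid establishment too, so I would include Cascade alone as the baseline and confirm that untagged Cas2/3 exceeds it by much more than the replicate scatter. Fusions indistinguishable from that baseline would be rejected however well they stop M13, and the two remaining closest to untagged Cas2/3 would go to microscopy.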